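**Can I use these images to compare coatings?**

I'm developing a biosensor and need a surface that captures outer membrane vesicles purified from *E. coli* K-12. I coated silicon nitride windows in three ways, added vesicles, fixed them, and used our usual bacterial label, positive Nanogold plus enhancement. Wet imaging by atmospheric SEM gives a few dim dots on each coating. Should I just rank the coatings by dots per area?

**Best answer:** A dot appears only where enough metal accumulates, and gold that outlines whole bacteria can leave vesicles nearly invisible. Your ranking could therefore miss much of what was captured.

After enhancing, build up metal within the membranes. Use osmium/ferricyanide for 20 minutes, thiocarbohydrazide for another 20, a second osmium treatment for 30, refrigerated uranyl acetate overnight, and lead citrate for 2 minutes. Wash between treatments and use a hood.

This is borrowed from another species, so compare counterstained and gold-only windows yourself. Also stain each coating without vesicles to spot precipitates.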